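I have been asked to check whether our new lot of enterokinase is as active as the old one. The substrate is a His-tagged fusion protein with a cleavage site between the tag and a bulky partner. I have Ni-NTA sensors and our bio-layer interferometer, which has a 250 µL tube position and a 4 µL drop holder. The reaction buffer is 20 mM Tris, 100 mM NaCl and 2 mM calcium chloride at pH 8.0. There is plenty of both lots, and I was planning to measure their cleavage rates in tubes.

Before I settle on tubes, I should ask whether anything besides cleavage could lower the signal. That happens around pH 5.5, where acid weakens the tag's hold on nickel. Substrate then leaches into a tube at a few percent per minute and looks like digestion. The remedy there is to wash in a tube, then do the last wash and the reaction in 4 µL drops, where net loss essentially stops.

My buffer is at pH 8.0, though, and contains no chelator. The tag binds well under those conditions, so acid leaching does not apply. Tubes are fine, and they spare me any worry about evaporation. I will use the same buffer for the baseline, wash and enzyme dilutions, and shake at 2200 rpm.

1. I will record a 30-second baseline in a tube.
2. I will load substrate to saturation, starting with 14 µM for 60 seconds, and aim for the same loading signal on every sensor.
3. I will wash for 60 seconds in a tube of buffer to clear excess protein.
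4. I will move to a tube of diluted enterokinase and record the decline.
5. I will fit from about 2 to 10 seconds, adjusting the window to keep it linear. The rate is −Δsignal/Δtime in nm/s, less the rate with buffer alone.

I still want the ordinary controls, so buffer alone and inactivated enzyme should both give nearly flat traces. A short dilution series will show where rate is proportional to enzyme concentration, and I will compare the lots at one concentration within that range. I will leave out blocking proteins that the enzyme might cut. Some signal should remain after digestion, because the tagged fragment stays bound.

The number to report is the new lot's corrected rate divided by the old lot's, from replicate runs in tubes.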